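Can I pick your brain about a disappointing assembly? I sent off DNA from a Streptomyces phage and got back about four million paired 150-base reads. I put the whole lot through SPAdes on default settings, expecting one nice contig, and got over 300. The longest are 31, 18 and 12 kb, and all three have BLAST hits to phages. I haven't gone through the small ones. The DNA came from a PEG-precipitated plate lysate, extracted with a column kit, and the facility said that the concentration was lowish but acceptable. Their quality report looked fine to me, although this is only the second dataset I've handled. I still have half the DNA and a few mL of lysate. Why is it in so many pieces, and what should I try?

The likeliest cause is too much coverage, so reassemble before using any more DNA. Your three big contigs total 61 kb, a plausible Streptomyces phage genome, and your reads would cover that roughly 10,000 to 20,000 times. At that depth, recurring sequencing errors look like real variants, which breaks the assembly and produces lots of small contigs.

Trim adapters with fastp, then use seqtk to sample 20,000 read pairs, using the same seed for both files so that they stay paired. That gives about 100-fold coverage if most reads are phage. Run SPAdes with the --isolate option, and try 50,000 and 100,000 pairs as well. There's a good chance that one will give you a single contig.

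The next suspect is host DNA, which is common in plate lysates without DNase treatment. The quickest check is the coverage value in your existing contig names, plus a BLAST of a dozen small contigs. Low-coverage Streptomyces hits are host background, and subsampling will remove most of them. If host reads dominate, map them out first or take a larger sample.

Compare the three big contigs too. Similar coverage suggests pieces of one genome, whereas very different values suggest a second phage or a prophage induced from the host. Two sets of terminase, portal and major capsid genes point to two phages even at similar coverage. A mixed stock needs plaque purification again, although you may be able to assemble both genomes from these reads. Two phages can occasionally stay together through repeated picking, so test several fresh plaques with primers specific to each genome, and the uninfected host to check for a prophage. Regrow and resequence a plaque with only one marker, or describe the stock as a mixture if they won't separate.

If the same breaks persist, open the assembly graph in Bandage. Branches suggest repeats, while dead ends suggest coverage gaps, which high GC content can cause. Design outward-facing primers near the contig ends, run PCR with a GC buffer or 5% DMSO, and Sanger sequence the products. Nanopore sequencing is the fallback, ideally from a fresh lysate treated with DNase before extraction.

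Once you have one contig, map all the reads back to check it, and assemble any that don't map, since subsampling can hide a less abundant phage. Then run PhageTerm to look for the ends, because SPAdes may start the sequence at an arbitrary point.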